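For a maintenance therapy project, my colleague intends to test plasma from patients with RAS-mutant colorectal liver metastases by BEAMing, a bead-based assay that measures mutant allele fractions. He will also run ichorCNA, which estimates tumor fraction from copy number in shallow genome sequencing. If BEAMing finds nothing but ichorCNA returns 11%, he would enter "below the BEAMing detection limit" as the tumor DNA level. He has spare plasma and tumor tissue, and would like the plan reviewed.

I would change that entry, because a detection limit for one mutation does not bound all tumor DNA. In this same disease, some plasma that is negative by droplet digital PCR scores above 5% by ichorCNA, with overlooked tumor DNA the likeliest explanation. The miss rate for BEAMing is not established, but similar behavior would put substantial tumor fractions into his lowest category.

He should first learn what a low sample looks like in his sequencing workflow. Some plasma datasets have an ichorCNA floor around 5%, while many descend below 3% or reach zero despite containing tumor DNA. A borrowed cutoff could either admit background or discard useful measurements.

To find his floor, he should process a few healthy plasmas that played no part in the reference panel, along with patient plasmas known to have low burden. The patients matter because healthy controls may give too optimistic an answer. He should plot ichorCNA against positive BEAMing fractions and enlarge the region below 5%. If the points flatten, scores at that height are unquantifiable. If they continue downward, he needs no 5% floor. In neither case does zero establish freedom from tumor.

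Next come the negative samples well above that floor. The probability that an aliquot contained no mutant molecule is roughly exp(−300 × nanograms assayed × expected allele fraction). Wherever this is appreciable, he should repeat BEAMing with more DNA.

He should then compare the plasma's gains and losses with those in the patient's tumor tissue, or assay a second mutation from that tumor. Feeding the same reads to another estimator would not confirm anything, since both could follow the same artifact.

I would approve the plan with these additions. An 11% sample that clears the floor and matches the tumor should be entered as a likely BEAMing miss, and one without a match as unresolved.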